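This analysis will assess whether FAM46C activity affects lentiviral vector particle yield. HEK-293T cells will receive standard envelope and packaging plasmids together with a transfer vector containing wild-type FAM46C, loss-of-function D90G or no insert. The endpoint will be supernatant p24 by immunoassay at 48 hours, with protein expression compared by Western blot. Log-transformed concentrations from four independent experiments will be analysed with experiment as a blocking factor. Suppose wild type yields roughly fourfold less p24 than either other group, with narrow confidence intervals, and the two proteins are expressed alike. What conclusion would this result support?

A producer cell takes up the plasmids within hours, then makes Gag and FAM46C side by side while particles accumulate in the medium. The 48-hour sample therefore sums output over a period when FAM46C is present.

One concern is that the insert itself burdens the cell or makes the vector RNA harder to produce or package. However, a cell receiving D90G handles an RNA of the same length and almost identical sequence, makes as much protein, and releases as much p24 as the empty control. A single substitution would have to cause a fourfold RNA-level artefact without altering expression, which is very unlikely. Gag also comes from the packaging plasmid and buds without a vector genome, so poor packaging would barely affect p24.

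The cell might instead be harmed by active FAM46C. This poly(A) polymerase can impair myeloma cell survival, but there is little reason to expect it to eliminate roughly three quarters of 293T output within two days. A viability reading at harvest would confirm this.

The result would support the conclusion that overexpressed FAM46C reduces lentiviral particle yield about fourfold, through a function that D90G disrupts. It would leave open the affected step, particle infectivity and the role of endogenous FAM46C.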